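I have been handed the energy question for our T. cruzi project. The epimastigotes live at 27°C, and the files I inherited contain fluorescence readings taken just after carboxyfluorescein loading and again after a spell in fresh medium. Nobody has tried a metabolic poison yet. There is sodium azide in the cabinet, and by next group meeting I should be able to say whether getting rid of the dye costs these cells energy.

Most people would start by adding azide at 27°C and looking for brighter cells. But if my untreated parasites export little in half an hour, stopping them will barely change the histogram, and I could wrongly call the loss passive. At 37°C I can expect severalfold more cells to shift, probably because the controls empty faster.

So I will detect transport at 37°C and carry a 27°C set alongside to represent the insect. First comes an hour in 40 mM azide in glucose-free PBS, with treated cells and controls staying in PBS throughout. Next I will load a million cells with 5 µM carboxyfluorescein diacetate for 30 minutes, wash, allow 30 minutes of efflux and chill. Each temperature needs its own gate at the control's 95th percentile, with control positives subtracted.

Heat could also alter loading or injure poisoned cells, so I need iced aliquots taken after loading and a viability check. I cannot assume every strain benefits, but my paired sets will tell me. Faster export with glucose than without would back up the conclusion.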